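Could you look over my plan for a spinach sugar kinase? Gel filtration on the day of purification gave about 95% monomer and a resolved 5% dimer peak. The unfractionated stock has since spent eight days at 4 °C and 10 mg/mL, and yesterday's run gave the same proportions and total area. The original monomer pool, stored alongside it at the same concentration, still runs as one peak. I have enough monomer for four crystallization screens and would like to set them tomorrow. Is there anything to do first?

Your ratio is unchanged after eight days in concentrated, cold solution, and the isolated monomer has stayed monomeric. Ageing a reserve and separating it just before setting trays helps when the forms slowly interconvert, so that dimer accumulates and purified pools drift back into mixtures. Your traces show neither effect, so more waiting will not supply more dimer. Go ahead with the monomer pool you have. Spin it briefly, confirm its concentration, and set all four screens tomorrow as planned.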